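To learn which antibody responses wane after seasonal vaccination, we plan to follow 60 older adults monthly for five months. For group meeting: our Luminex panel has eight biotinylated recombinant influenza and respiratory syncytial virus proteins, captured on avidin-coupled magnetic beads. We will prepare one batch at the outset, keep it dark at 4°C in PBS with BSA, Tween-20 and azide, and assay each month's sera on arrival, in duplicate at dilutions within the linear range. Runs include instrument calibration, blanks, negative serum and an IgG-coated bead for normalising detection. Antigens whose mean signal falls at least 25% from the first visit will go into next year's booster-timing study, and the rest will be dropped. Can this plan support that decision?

I need a 25% fall in signal to mean a fall in antibody. Duplicates limit pipetting noise, linear-range dilutions deal with saturation, and calibration and the IgG bead cover the reader and detection reagent. Bead assays compare sera well when every sample meets the same antigen surface, as on a single plate. Does using one batch give me that over five months?

It removes differences between preparations, but each later visit meets older beads, so bead age tracks time since vaccination. Darkness protects the dyes, azide prevents growth, and avidin holds biotin very tightly. None of that ensures the proteins stay folded. Viral antigens can lose conformational epitopes in liquid storage, and I have no stability data for these eight. A loss of only about 6% a month would cross our threshold with no change in antibody.

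Would any control notice? Blanks and negative serum have no specific signal to lose, and the IgG bead carries no viral antigen. All could look perfect while one protein deteriorates. Averaging 60 people would not help either, because they all share the drift. We could end up selecting the least stable proteins for the booster study.

A frozen positive serum pool would reveal drift, but correcting with it assumes that everyone's antibodies depend on the decaying epitopes to the same degree. Fresh monthly beads would introduce batch variation instead. Since the decision is for next year, I do not need results on arrival, and serum IgG keeps well frozen.

So I would not base the decision on the plan as written. I will have each visit's sera aliquoted and stored at −80°C, then assay them after the last visit with one freshly prepared bead batch, keeping each person's complete series on the same plate.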